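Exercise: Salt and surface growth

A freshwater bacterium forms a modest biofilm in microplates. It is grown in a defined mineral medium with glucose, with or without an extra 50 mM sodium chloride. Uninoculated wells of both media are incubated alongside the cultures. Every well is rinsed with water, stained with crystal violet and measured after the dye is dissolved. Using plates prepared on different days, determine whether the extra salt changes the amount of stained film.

Most readers will start by subtracting each medium's sterile reading from its culture reading, and here that is sound. Such subtraction can mislead when an added protein retains more dye in sterile wells than in cultures, making the blank too large. This additive is sodium chloride, which rinses away and leaves no stainable coating. Average the replicate wells, subtract the corresponding blanks, and calculate salted minus unsalted for each day. Report the mean difference with a confidence interval, treating days as the independent replicates.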